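Embryonic neurons scattered evenly across stripes of a guidance protein seem unable to sense it, especially when their neighbours avoid those stripes. Yet on a coating about five times stronger, the apparently indifferent cells collect there.

Similarly, engineered cells that stain faintly with the antibody MEM154 seem to lack the receptor variant that it detects on donor cells. They may carry it nonetheless, probably at too low a density. In both cases, success elsewhere lends false authority to a negative.

**Exercise.**

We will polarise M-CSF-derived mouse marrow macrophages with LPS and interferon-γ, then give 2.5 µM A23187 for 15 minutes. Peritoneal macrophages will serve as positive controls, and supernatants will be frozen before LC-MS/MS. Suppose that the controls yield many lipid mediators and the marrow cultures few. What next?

**Solution.** The control proves the treatment sufficient only for itself, and a higher threshold can masquerade as inability. Peritoneal cells match the repelled neurons and donor cells, so we risk wrongly declaring the marrow cultures poor producers.

Ionophore can be weak in these cultures. The stripes suggest raising the dose, but the supported move here is switching to sterile-filtered *Staphylococcus aureus*-conditioned medium, which can give substantially more cyclooxygenase and lipoxygenase products. Apply 1% v/v for 3 hours at 37 °C, with uninoculated broth controls. Because this does not hold in every laboratory, keep ionophore wells alongside, and confirm greater induction and good viability before making it the default.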